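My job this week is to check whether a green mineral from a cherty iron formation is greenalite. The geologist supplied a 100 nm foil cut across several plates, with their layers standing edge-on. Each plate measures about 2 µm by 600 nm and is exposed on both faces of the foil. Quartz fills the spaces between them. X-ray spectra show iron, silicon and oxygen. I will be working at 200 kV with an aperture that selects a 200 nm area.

Ordinarily I would take low-dose selected-area patterns, an approach that falls short when a nanocrystal is buried in quartz. The host then dominates and adds double-diffraction spots, and the remedy is to let the beam amorphize it first, since quartz loses its order faster than greenalite.

These plates, however, reach both surfaces and are much wider than my selected area. With the aperture centred on one, no quartz lies in the path being sampled. Extra irradiation would remove nothing from the pattern and could harm the plate, so I will use the ordinary procedure.

I will calibrate on neighbouring quartz at 4.26 and 3.34 Å, move to the middle of a plate, and refine the tilt under weak illumination. Then I will record promptly, blanking between exposures. The camera length and beamstop need to leave spots 0.43 nm⁻¹ apart distinguishable.

After indexing spacings and angles on several plates, I will report greenalite if the roughly 23 Å superlattice accompanies the 7.2 Å basal spacing. The basal value alone would also fit related layer silicates.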